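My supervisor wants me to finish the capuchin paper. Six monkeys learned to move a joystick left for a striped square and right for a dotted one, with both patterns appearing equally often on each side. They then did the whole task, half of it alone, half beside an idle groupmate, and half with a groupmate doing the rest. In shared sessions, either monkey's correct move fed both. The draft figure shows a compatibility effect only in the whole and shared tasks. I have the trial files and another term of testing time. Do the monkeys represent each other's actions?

The claim rests on the two empty bars in that figure, and difference scores cannot tell me why they are empty. Nothing in training ever asked these monkeys to leave the stick alone. If they make their remaining move every time, they get all go trials right and all no-go trials wrong. That yields 50% minus 50%, and my model could declare a significant interaction for no social reason.

Before anything else, I need each monkey's absolute accuracy, go response rate H and no-go response rate F, including in the shared and idle-groupmate sessions. Accuracy should equal (H + 1 − F)/2. A wide gap between H and F means no retraining is needed. Two rates near one mean that the control tells me nothing.

In that case, I will spend the term teaching them to withhold. Squares will go in the centre, first on forced-correct trials and then with errors possible, and I will pay for correct stillness as well as correct moves. The hold will start at around one second and build to the full window, lengthening whenever a monkey reaches 80% in two 40-trial blocks running. Entry to each test session will take eight of ten on a warm-up, and I will confirm that H stays well above F in the test itself.

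The solo task needs versions with and without payment for withholding, in counterbalanced order, since our shared task feeds a monkey for its partner's work. I will rerun the other conditions too, then compare compatibility effects in a binomial mixed model.

If the effect turns up alone, it needs no partner. Directional joystick movement or old training might contribute, and a single button would help probe the former. If it remains joint-only, I need a matched nonsocial control for spatial referencing. Published results are mixed and retraining has barely been studied, so only retesting will settle it for our colony. Should the control fail and retesting fall through, I will write that our data cannot establish co-representation, though they do not rule it out.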